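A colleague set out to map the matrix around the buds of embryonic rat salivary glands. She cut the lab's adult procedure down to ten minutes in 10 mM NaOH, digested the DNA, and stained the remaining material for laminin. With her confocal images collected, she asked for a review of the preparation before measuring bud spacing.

Such images show whatever shape the matrix settles into after losing its cells. Embryonic matrix can collapse despite gentle extraction, so her spacing may reflect processing. She should repeat the preparation, first crosslinking fresh, intact glands in newly prepared 5 mM EDC (0.1 M MES, pH 4.7) for 5 minutes at room temperature, then rinsing. In mouse pancreas this keeps lobules open and basement membranes continuous without preventing cell removal. Salivary gland needs its own validation, so she should compare native glands with scaffolds made both ways and confirm that the cells are gone.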